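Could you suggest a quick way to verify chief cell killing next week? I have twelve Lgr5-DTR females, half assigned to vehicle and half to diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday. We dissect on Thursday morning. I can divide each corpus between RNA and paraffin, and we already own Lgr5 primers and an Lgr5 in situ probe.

Use immunofluorescence for gastric intrinsic factor (GIF) as your deciding assay. By Thursday, surviving gland and isthmus cells may have raised Lgr5 enough to erase any decrease, so both your primers and your probe could hide excellent killing. Score GIF+ cells per full-length gland in matched corpus regions. Each mouse's depletion is one minus its count divided by the vehicle average. Start with 80–90% as a provisional pass mark, and verify cell absence by histology. Findings vary between laboratories, so use the RNA to check whether Lgr5 follows your counts.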